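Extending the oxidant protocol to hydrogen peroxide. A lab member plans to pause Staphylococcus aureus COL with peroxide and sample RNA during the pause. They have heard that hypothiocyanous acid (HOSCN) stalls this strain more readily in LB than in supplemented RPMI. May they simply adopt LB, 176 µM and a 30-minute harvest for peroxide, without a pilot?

No, a different oxidant needs its own check. With HOSCN, about 135–250 µM delays mid-log COL by one to two hours in LB, while 250 µM causes no notable delay in supplemented RPMI. That supports going straight to LB and 176 µM for HOSCN. The reason for the difference is unknown, so the ranking cannot be assumed for peroxide.

1. Bring cultures in both media to an OD540 of 0.5, so that density does not confound the comparison.
2. Dose both from one freshly quantified peroxide stock, so that a batch difference cannot pass for a medium effect.
3. Use a broad dilution series and a buffer control, because HOSCN doses need not suit peroxide.
4. Read density for about four hours, to see both the pause and the recovery.
5. Compare viable counts before treatment and at the intended harvest, because survivors of partial killing can mimic a recovering culture.

Run this pilot first, and adopt the medium and dose that give a nonlethal pause lasting beyond your sampling time.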